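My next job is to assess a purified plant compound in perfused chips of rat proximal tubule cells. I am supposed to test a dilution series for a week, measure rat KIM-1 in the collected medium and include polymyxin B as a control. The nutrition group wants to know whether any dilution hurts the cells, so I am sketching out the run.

Tubule cells can die without a clear rise in effluent KIM-1. That is known for certain compounds in human chips, so I should check my rat cells, however well polymyxin B responds. Its signal cannot vouch for the plant compound.

I'll finish every dilution by staining the same chips with ethidium homodimer-1 and Hoechst 33342, counting dead cells and comparing total nuclei with vehicle to catch any that washed away. I'll verify delivery by LC–MS/MS of inlet and outlet medium. Only dilutions with confirmed exposure, normal counts and flat KIM-1 will be reported as causing no detectable injury.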